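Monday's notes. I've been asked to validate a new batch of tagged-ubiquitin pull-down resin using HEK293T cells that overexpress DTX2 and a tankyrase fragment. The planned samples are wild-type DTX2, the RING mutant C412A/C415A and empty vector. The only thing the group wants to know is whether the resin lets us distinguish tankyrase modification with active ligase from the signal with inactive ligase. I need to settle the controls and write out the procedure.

Most people would reach for the RING mutant as the inactive control and compare it directly with wild type. Before I do the same, I should think about whether a point mutant can bear that weight.

It causes trouble when its failure is used to declare a domain necessary. With overexpressed DTX2 in these cells, W24A/W114A does not induce modification of the tankyrase fragment, yet the protein with its WWE domains deleted binds and monoubiquitylates it. If I were asking which domains DTX2 can do without, I would need a deletion of just the domain concerned.

But my job is to test resin. I need a sample that contains DTX2 protein without its ligase activity, and C412A/C415A provides that. I am drawing no conclusion about domain requirements from its inactivity, so a deletion would add nothing to this decision.

My procedure will be as follows.

1. I will transfect equal amounts of tankyrase-fragment and tagged-ubiquitin plasmids with wild type, RING mutant or empty vector, keeping total DNA the same.
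2. I will save input samples and blot for DTX2 and tankyrase, checking that both ligase versions are present at similar soluble levels and that the substrate is comparable.
3. I will prepare denaturing lysates for the pull-down, so that tankyrase is not simply carried along by a ubiquitylated partner.
4. I will split each lysate between equal amounts of the old and new resin, then wash and elute them identically.
5. I will blot the eluates for tankyrase and compare the modified band with input. Empty vector will show the background from the cells' own enzymes, and the mutant should sit near it.

If the new resin separates wild type from both controls as clearly as the old resin does, I will approve the batch. I am keeping C412A/C415A and setting up the three planned transfections.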